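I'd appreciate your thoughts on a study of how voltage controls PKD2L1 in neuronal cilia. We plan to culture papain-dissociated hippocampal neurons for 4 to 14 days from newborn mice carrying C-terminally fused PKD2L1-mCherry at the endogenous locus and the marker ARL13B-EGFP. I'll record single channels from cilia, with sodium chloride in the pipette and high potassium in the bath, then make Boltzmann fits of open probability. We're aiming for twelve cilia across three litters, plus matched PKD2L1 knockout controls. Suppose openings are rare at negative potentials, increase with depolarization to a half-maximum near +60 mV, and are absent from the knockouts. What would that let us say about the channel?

The mCherry tag sits on a cytoplasmic tail involved in channel regulation, so it could shift gating. To overturn the main conclusion, however, it would have to create voltage dependence in a channel that otherwise lacks it. That is unlikely, because PKD2L1 has its own voltage-sensing domains and untagged channels also respond to depolarization. A modest shift in midpoint is more credible. Expression from the endogenous locus avoids channel overexpression, although the ARL13B marker can lengthen cilia and forms part of the recording conditions.

High potassium is intended to bring the resting potential near zero, so that the voltage across an attached patch is known. A residual potential of roughly 10 mV would move the midpoint by that amount without producing the curve. Depolarization can also admit calcium, which modulates PKD2L1, so bath calcium and exposure time should be consistent.

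Papain could clip extracellular channel loops, but four or more days of culture allow substantial protein replacement and ciliary regrowth. Persistent damage is therefore an unlikely source of the behaviour.

The result would support a PKD2L1-dependent channel in hippocampal neuronal cilia whose open probability rises with depolarization, with half-maximal activation near +60 mV under these conditions. The knockouts make PKD2L1 very likely to be the pore or an essential part of it. The midpoint should be reported for the tagged channel, with voltage expressed as inside minus outside and the fit constrained by data approaching a plateau. Voltage alone would open it rarely at rest, while its activity during normal firing would remain a separate question.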